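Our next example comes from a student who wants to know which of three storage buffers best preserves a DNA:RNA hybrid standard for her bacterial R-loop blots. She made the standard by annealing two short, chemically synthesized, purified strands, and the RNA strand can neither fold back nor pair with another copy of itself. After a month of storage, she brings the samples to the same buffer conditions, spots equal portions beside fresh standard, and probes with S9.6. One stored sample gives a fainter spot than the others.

Most of you would begin by measuring the spots and comparing each with the fresh standard. Before agreeing, let us ask what else in her tubes could bind the antibody.

With DNA extracted from bacteria, the answer would be double-stranded RNA. It can outlast a kit's RNase A, build up in an R-loop-prone mutant, and decline when RNase HI is overproduced. For such samples, you would treat everything with RNase III and count only what added RNase H removes.

But her material never came from cells. Its only RNA is one synthetic strand with no RNA partner and no ability to fold. RNase III would have nothing to clear away, so your first instinct is right.

Subtract the local membrane background, read each spot against a dilution series of fresh standard on the same membrane, and stay below saturation. Divide the amount detected by the amount expected from the starting concentration. If replicate tubes agree, the faint sample has retained less hybrid, and she should choose the buffer that retains the most. As with any dot blot, the fractions are approximate.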